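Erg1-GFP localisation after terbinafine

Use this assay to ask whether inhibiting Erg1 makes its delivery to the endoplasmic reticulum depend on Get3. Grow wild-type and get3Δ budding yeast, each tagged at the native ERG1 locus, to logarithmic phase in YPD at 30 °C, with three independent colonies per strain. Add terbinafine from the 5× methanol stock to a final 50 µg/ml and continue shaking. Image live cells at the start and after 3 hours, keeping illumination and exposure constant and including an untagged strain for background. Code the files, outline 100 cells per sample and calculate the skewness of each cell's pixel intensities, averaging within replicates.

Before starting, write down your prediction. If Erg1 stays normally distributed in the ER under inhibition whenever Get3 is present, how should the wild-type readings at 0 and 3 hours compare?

Skewness responds to how unevenly light is spread within your outline. A few bright structures raise it and a diffuse glow lowers it, whatever the cause. An unchanged ER pattern should give similar readings, provided the treatment leaves the cells otherwise intact.

The difficulty is the solvent. A 5× stock makes up one fifth of the final volume, so your cultures will contain 20% methanol. Around 1% would be of little concern, but 20% for three hours is likely to stop growth, disturb membranes and protein folding, and may kill some cells. Erg1-GFP could cluster, the ER could change shape, and damaged cells could lose GFP signal or gain autofluorescence. You could therefore see a shift with no terbinafine at all. Neither the starting image nor the untagged strain separates this from drug action, and get3Δ cells may tolerate the stress differently.

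A smaller concern is that terbinafine induces Erg1, which also resides on lipid droplets. Greater brightness alone leaves skewness unchanged, but better contrast over background or brighter droplets could move it modestly, so check the images against an ER marker.

Your hypothesis predicts roughly equal wild-type readings at 0 and 3 hours, but I would not expect that reliably from this protocol. Methanol will probably shift the 3-hour value, upwards if puncta dominate or downwards if the signal becomes diffuse. Check whether 5× is a typo, use something like a 10 mg/ml stock (200×, giving 0.5% methanol), and include matched methanol-only cultures of both strains. Then little change is the sensible wild-type prediction.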